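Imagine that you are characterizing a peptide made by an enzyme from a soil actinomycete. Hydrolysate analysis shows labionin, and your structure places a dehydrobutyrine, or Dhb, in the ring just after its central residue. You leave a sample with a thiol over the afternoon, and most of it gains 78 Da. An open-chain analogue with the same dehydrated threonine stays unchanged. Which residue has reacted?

Your leading candidate should be the Dhb. Many of you will have chosen leftover dehydroalanine, reasoning that Dhb was inert in the open chain and must be even less accessible beside a quaternary carbon. But building labionin can turn that sluggish neighbor into a much better electrophile. We suspect that the ring distorts it, although the explanation is tentative and the evidence covers just one scaffold.

Here is how you check. Confirm closure by the absence of iodoacetamide labeling and by sparse fragmentation across the ring. Protect or replace any histidine that could have added to Dhb. Leave the threonine alone, since changing it can alter which crosslink forms.

Now give both peptides, at 10 µM, 10 mM β-mercaptoethanol in 20 mM Tris, pH 8.0, at 37 °C. At one and five hours, divide the adduct signal by adduct plus parent to get f, and compute −ln(1 − f)/t. One adduct accumulating steadily at around 0.4 per hour fits activated Dhb in a properly cyclized peptide.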